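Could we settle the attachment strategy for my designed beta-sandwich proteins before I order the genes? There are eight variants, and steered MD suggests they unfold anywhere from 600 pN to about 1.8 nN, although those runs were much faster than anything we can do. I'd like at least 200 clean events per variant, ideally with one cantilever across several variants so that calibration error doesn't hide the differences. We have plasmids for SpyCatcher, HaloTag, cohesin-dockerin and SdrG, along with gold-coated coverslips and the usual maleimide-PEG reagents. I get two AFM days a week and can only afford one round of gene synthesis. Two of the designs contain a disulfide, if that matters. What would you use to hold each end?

I'd use SdrG on the cantilever and its Fgβ peptide on each design, with the other end anchored covalently. The pair holds about 2 nN and rebinds, so one tip can serve several variants.

- Put Fgβ at the N-terminus and anchor SdrG through its C-terminus, because the strength depends on geometry.
- Add a ddFLN4 fingerprint and a C-terminal ybbR tag. Sfp couples this to CoA on maleimide-PEG, sparing your disulfides.
- Use silanised glass, since gold-thiol links can fail earlier, and spot the variants on one coverslip.

Cohesin-dockerin would break too early for the strongest designs, while SpyCatcher and HaloTag tips get used up. Covalent pickup can also fail at lower forces than SdrG, probably because its single pull gives maleimide-thiol anchors little chance to strengthen by ring-opening hydrolysis, which repeated stretching promotes.

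Real unfolding forces will probably fall well below the simulated ones. Disulfides will shorten the length gain, so calculate that beforehand.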